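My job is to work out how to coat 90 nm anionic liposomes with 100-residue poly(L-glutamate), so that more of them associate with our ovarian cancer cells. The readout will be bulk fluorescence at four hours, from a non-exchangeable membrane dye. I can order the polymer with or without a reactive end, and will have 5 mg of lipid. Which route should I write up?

Dye hopping into cells without its liposome is the obvious worry, but this label doesn't exchange.

I notice that I'm about to cover a surface that already binds, so a poor choice could leave me below where I started. Tying chains down by one end sounds secure, but at high density they probably extend into a hydrated screen. Letting them settle lengthwise probably displays more side chains together.

I can't get the direction from geometry alone, since anchored hyaluronan can increase uptake in CD44-rich liver cancer cells. For poly(L-glutamate), the guide is one ovarian line: about tenfold down when densely grafted, and tenfold up when adsorbed over a polycation. Maximising covalent coupling could spend my lipid on particles that avoid cells.

I'll order the plain polymer and adsorb it over poly(L-arginine), washing after each layer. Cationic liposomes are no shortcut, because direct adsorption onto them gives no gain. I'll keep some of the starting batch bare and compare the two on our cells at 1 µg/mL, allowing for autofluorescence and brightness, before coating the rest.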